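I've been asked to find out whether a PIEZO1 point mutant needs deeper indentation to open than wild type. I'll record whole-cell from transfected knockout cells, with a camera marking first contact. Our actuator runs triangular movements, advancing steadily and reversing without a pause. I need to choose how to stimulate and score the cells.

Differences in cell height won't shift my zero, since the camera gives me each contact point.

I am pushing on something that relaxes, though, and a probe parked on such a material delivers dwindling force. That is probably why poked PIEZO1 can close at a normal rate despite poor inactivation. The reports conflict, and for an inactivation claim I would check by pressure clamp even after a null.

But that problem needs a stationary period in which the force can fade. My actuator has none, and the first opening comes while the load is still building.

I'll poke in the ordinary way, using one speed for both constructs and ten seconds between ramps. Threshold will be the distance beyond contact at which current first exceeds a preset noise criterion, and I'll report it as an indentation threshold.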